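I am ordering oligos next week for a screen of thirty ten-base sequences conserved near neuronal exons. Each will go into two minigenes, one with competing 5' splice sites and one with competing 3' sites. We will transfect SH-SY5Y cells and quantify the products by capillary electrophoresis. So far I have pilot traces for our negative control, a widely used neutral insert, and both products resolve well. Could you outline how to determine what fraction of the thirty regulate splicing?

The most valuable change is to order six to nine unrelated ten-base controls. With just one, your whole hit rate depends on that sequence being inert. An insert chosen to avoid exonic enhancers and silencers may still carry an intronic element, and in this position such elements mostly suppress the intron-proximal site. You would miss candidates of similar strength and could mistake inactive ones for enhancers.

Before ordering, examine each control as it will sit in each vector, so that the junctions are covered. Look for exonic enhancers, exonic silencers and conserved intronic motifs, going through entire families. Give your current insert the same scrutiny.

Should you need to build the intronic list, take mammalian alignments covering 400 intronic bases on both sides of internal exons. Tally all five-, six- and seven-base words, and flag those more often conserved than their same-length peers by a chi-squared test, requiring p below 0.001 after Bonferroni correction.

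Transfect controls and candidates in triplicate, and express each result as distal / (distal + proximal). Inspect the controls first, separately for each minigene, because even motif-free ones sometimes shift splicing. When a control has a motif and behaves accordingly, relabel it as active and report the decision. Allow for losing a couple. An odd control with no explanation stays in the figure.

Average the retained controls and call hits by t test at p below 0.01, reading each effect against the variation from one control sequence to another. Then repeat using the most suppressive retained control, and give both hit rates. A small panel fixes the baseline only roughly, and this shows how much your answer depends on it.

Position, flanking sequence and cell type can all change the outcome, so present these as rates of reporter activity in SH-SY5Y cells. Regulation of the native neuronal exons remains to be tested.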